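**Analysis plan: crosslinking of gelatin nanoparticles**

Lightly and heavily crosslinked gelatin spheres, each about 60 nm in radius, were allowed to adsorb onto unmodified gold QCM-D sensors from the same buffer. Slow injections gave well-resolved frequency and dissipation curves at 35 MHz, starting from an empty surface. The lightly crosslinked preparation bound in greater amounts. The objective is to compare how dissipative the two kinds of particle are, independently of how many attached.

Extrapolate ΔD/|Δf| linearly against |Δf| to zero, and compare the two intercepts. Use baseline-corrected points that are above the noise but below roughly 5% coverage, beyond which crowding makes the frequency response nonlinear.

A power-law comparison would be needed if tethers kept the spheres above the sensor, because the ratio would then keep drifting down to the lowest measurable coverage. These spheres sit directly on gold. The usual intercept is therefore suitable, and it removes the dependence on bound amount that would affect final ratios.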